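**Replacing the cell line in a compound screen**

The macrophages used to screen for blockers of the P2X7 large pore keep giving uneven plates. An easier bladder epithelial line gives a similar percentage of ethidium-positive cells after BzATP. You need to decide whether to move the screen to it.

**Risk:** Ethidium is small and can enter without the large pore, so you could end up screening against the wrong permeability.

**Action:** Test ethidium and the larger TO-PRO-3 separately in both lines, with vehicle, agonist, and agonist plus a selective P2X7 antagonist. Image every few seconds for at least 20 minutes. Compare positive fractions among attached cells, and compare onset times, since endpoints conceal lags.

**Decision:** Switch only if the new line shows antagonist-sensitive uptake of both dyes. If the macrophages exclude TO-PRO-3, correct the assay before judging.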